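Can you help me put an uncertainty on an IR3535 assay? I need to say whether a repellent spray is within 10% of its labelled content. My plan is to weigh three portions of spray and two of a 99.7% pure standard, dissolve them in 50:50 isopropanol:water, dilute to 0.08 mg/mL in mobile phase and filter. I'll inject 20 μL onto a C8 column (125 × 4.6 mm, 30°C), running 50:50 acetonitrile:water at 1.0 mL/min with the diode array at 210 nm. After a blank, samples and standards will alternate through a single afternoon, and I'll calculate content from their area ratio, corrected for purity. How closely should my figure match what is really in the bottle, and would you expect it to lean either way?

Because you are using an area ratio, only something that treats spray and standard differently can bias the answer. At 210 nm a small wavelength error changes the response, and area varies inversely with flow, but both affect samples and standards alike. Alternating injections cancels most drift, including temperature drift, probably leaving well under 1%.

The solvents could in principle hydrolyse or transesterify IR3535, but that is negligible over an afternoon near neutral pH. Isopropanol and water warm and contract on mixing, so make up to volume at room temperature. The final dilution removes any solvent mismatch, half-organic mobile phase discourages adsorption to glass and filters, and a filtered blank will reveal extractables. Fragrances or preservatives could add area, but the active is usually in large excess, and peak shape and diode array spectra should expose substantial overlap.

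Weighing does treat the two differently, since an alcoholic spray evaporates and the standard hardly does. Losing 1% of the mass before weighing makes the result 1% high. Transferring bulk liquid into a stoppered flask, without spraying it, should keep this to a few tenths of a percent.

I would expect agreement within roughly 2% relative, with no appreciable lean. Rough standard uncertainties of 0.3% for standard weighing and purity, 0.6% for dilutions and 0.5% for repeatability combine to about 0.8%, or 1.7% at 95% coverage. Substitute your own figures, and convert using measured density if the label is w/v. Results from about 92% to 108% of label then support compliance, while those within two points of either limit are borderline.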